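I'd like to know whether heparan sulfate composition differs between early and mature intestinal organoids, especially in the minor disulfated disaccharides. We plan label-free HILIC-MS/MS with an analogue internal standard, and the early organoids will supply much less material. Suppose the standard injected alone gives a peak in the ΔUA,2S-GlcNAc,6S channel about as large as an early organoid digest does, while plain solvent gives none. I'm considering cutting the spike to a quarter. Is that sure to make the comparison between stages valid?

No. A smaller spike is a sensible first attempt, but it may leave too much background and may cost precision.

If you do nothing, a constant signal will make up more of the peak in your scarce samples than in your abundant ones. It could hide the real disaccharide or make early organoids appear enriched in it. A good trisulfated peak offers no protection, because ΔUA,2S-GlcNAc,6S can become unmeasurable first. The blanks you describe would point to the spike, although they wouldn't tell you how it produces the signal.

I would work in this order.

1. Before running anything concentrated, inject solvent and then the standard alone at the reduced and original levels, preferably in triplicate. Read every analyte channel. If solvent now gives the peak too, investigate carry-over or contamination.
2. Run a mixture supplying 0.025 pmol of each disaccharide per injection, unspiked and at both spike levels, with the same replication.
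3. Adopt the smaller spike if the low mixture stands clearly above its matching blank and the area ratios are precise enough for the difference you care about. Otherwise, try another lot or different transitions and repeat the check.
4. Use the chosen lot and level throughout both stages and the calibrants. If background remains, set reporting limits from replicate spiked blanks. Subtraction removes a stable bias but leaves its noise.
5. Normalise as usual wherever the analyte is far above the spiked blank in both sample and calibrant. Record blank-level signals as not detected, and don't treat them as zeros in the comparison.

A little background in one minor component will hardly affect totals or dominant disaccharides where material is ample. Your question concerns the minor components themselves, so estimate a fold change in ΔUA,2S-GlcNAc,6S only if both stages clear its limit. If the early organoids don't, pool more of them.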